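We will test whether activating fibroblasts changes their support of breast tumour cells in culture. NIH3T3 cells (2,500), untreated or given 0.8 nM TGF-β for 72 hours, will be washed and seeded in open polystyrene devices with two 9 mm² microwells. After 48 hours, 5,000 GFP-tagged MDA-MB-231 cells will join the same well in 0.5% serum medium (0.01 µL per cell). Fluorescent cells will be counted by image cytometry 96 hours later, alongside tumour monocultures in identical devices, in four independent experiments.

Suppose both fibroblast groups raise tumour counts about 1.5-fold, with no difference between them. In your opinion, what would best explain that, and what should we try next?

The likeliest explanation is that fibroblasts support tumour growth or survival in low serum through matrix, contact and secreted factors, and that TGF-β pretreatment adds nothing lasting. Next, check whether the two fibroblast groups still differ during coculture.

Counting comes six days after TGF-β withdrawal, so activation may have faded. Stiff polystyrene and tumour-derived TGF-β could also partly activate the untreated cells.

Could the tiny wells have produced the increase themselves? That would require unusual crowding or medium depletion, but 5,000 tumour cells in 50 µL is 100,000 per mL, an ordinary culture concentration. The monocultures share the same device, and extra competition for space or nutrients would tend to lower coculture counts. The 1.5-fold increase can reasonably be credited to the fibroblasts.

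Stain both groups for α-smooth muscle actin at washout, tumour addition and endpoint, and count the fibroblasts. If activation fades, shorten the delay or maintain TGF-β, including in a tumour-only control. If the groups remain distinct, activation adds no detectable growth support under these conditions.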